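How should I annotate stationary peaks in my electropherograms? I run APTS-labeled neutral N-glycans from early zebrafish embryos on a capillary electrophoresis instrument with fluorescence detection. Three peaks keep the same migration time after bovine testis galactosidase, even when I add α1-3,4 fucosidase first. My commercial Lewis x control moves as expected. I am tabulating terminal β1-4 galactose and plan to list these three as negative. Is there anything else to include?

List them as "resistant, unresolved." Zebrafish can add a second galactose, linked β1-4, onto the galactose of Lewis x. That addition defeats both your enzymes, so migration stays unchanged whatever separation you use. Your control lacks it and cannot reveal the problem. Check those glycans by mass spectrometry for surplus hexose on the antennae. Then find a β1-4-specific galactosidase that demonstrably cleaves a known Galβ1-4Gal glycan. Apply it, then fucosidase, then galactosidase again. Three successive shifts would support a capped antenna with terminal β1-4 galactose.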